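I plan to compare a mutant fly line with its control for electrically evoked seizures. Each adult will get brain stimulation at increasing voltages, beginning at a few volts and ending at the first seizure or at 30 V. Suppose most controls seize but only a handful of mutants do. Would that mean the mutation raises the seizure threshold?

The usual scoring puts every non-responder above 30 V, which assumes that testing leaves thresholds unchanged. Yet few AP-2µ knockdown flies seize on a 5–30 V ladder, while most do on a 20–30 V ladder. The schedule is the likely cause, though unproven, and some genotypes barely differ.

Randomly divide fresh mutants and matched controls between those two ladders in the same sessions, and compare the fraction seizing by 30 V. If the high start yields more seizures, report a schedule-dependent result and assign no high thresholds to the low-start non-responders.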